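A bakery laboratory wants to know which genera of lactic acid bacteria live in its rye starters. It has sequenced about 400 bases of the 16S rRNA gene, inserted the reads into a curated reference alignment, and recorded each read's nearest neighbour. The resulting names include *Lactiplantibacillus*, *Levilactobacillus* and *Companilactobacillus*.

Strip the gaps and realign references and reads together, including cultured representatives of every neighbouring genus. The reason follows from descent. Recently separated genera differ at few positions, and a fragment retains fewer still. Trees treat each column as shared ancestry, so a few misaligned reference bases can rival the true signal. Labels drawn from those trees inherit the error, and bootstrapping merely resamples it. Real groups should persist as length changes, so compare full-length and amplicon-length trees. Whether this database is affected is unknown. Name genera supported in both trees, and otherwise report the family.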